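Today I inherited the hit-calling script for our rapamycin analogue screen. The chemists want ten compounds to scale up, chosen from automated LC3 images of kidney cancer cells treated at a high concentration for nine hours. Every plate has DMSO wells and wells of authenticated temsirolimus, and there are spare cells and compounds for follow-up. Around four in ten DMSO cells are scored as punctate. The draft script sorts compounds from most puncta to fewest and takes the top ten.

Before sorting anything, I need to see where the temsirolimus wells sit. That DMSO baseline suggests busy autophagy, and a real mTOR inhibitor might reduce puncta by hastening their disposal. The top ten could then be inactive compounds or lysosome blockers. The evidence for such a drop is slim, so our own control has to settle it.

I'll calculate temsirolimus/DMSO ratios over at least three independent runs, using the fraction of cells with more than 20 puncta and at least 200 cells per condition. If those are consistently below one, I'll shortlist compounds in the same range.

Fewer dots could also mean dying cells or less autophagosome formation. So the shortlist and reference get rerun with and without 40 µM chloroquine, alongside DMSO and chloroquine alone, with viability checks. I want LC3-II/actin to fall too, chloroquine to prevent both falls, and phospho-S6 to vanish where chloroquine is absent. Chloroquine alone must raise LC3, or I repeat the run.

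The final ten will come from phospho-S6 dilution curves, since one high concentration cannot rank potency.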